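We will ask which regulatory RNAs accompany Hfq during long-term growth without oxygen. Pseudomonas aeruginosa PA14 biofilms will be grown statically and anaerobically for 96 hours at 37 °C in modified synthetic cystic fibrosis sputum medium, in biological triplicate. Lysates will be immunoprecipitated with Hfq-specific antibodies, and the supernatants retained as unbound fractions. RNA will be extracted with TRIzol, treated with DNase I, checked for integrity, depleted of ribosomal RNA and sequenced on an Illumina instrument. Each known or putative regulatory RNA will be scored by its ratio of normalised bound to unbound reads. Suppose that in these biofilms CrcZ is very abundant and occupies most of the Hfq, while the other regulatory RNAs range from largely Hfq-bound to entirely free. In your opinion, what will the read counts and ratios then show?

Read counts reflect both an RNA's abundance and its recovery, whereas the bound-to-unbound ratio largely cancels abundance and reports how that RNA partitions. An RNA occupying most of the Hfq will therefore take a large share of the immunoprecipitated library.

Could that distort the scores of the others? CrcZ will reduce their share of bound reads, but library normalisation multiplies every ratio within a replicate by the same factor. Their order is preserved, although a ratio of one need not mean half bound. Even if CrcZ took 90% of twenty million reads, roughly two million would remain, enough to rank all but scarce transcripts. Any actual displacement from Hfq by CrcZ is part of the biology being measured.

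CrcZ should therefore dominate the regulatory RNA reads in the bound fraction, without necessarily having the highest ratio, since that depends on how much remains free. The other RNAs will have much smaller bound counts and widely spread ratios, highest for those largely on Hfq and near background for those entirely free.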